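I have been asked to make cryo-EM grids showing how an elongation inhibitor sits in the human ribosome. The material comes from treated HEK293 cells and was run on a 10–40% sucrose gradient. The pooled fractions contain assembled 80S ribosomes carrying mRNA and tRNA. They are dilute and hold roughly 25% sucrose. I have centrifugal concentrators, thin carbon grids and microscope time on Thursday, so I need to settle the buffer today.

The natural first move is to wash out the sucrose for better contrast. Is there any reason not to? I would hesitate with isolated subunits, which can clump and lose peripheral rRNA order without it. For those I would keep about 12% while concentrating and 1.2% on the grid. But my fractions hold assembled 80S ribosomes, which are routinely frozen without sucrose. I will therefore exchange into ordinary sucrose-free ribosome buffer, keeping magnesium and the inhibitor present, then concentrate, plunge and screen the grids as usual.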